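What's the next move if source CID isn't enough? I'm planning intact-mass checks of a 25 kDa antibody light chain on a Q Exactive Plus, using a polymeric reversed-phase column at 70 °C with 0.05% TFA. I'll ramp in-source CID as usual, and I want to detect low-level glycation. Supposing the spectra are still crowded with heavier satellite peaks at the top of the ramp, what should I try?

Best answer: Reaching the end of one control's range doesn't mean you've exhausted gentle ways of cleaning up ions. Activation settings in separate regions aren't comparable, and a weak complex that survives a high number in one may fall apart at a low number in another.

Check whether your satellites are spaced by 113.993 Da after deconvolution. If so, suspect TFA that the source hasn't dislodged. Deciding that the peaks must be covalent would make the light chain look more heterogeneous than it is, and the clutter could obscure a small glycation peak at 162 Da.

For intact glycoprotein on the Exactive Plus, about 30% adducts can remain at the full 100 V, yet All Ion Fragmentation at its lowest setting, 10 eV, leaves about 3%. The nitrogen in the collision cell probably makes energy transfer more effective. I can't promise the same for a light chain on your model, so run All Ion Fragmentation on and off at the lowest available energy. If it works, the satellites should fall and the bare protein signal rise, without new fragments.

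Skip halving the TFA or blending acids, as neither is likely to clear the adducts. If you need more and can give up some resolution, replace TFA outright with 0.05% difluoroacetic acid, leave the collision cell on, and look for residual satellites at 96.002 Da.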